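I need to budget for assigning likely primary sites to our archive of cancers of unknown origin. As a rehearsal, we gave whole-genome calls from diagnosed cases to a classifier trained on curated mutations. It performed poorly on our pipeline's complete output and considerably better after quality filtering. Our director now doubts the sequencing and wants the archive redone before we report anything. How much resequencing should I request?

You may need none. Poor raw performance needn't mean widespread damage, because one context-specific miscall can cause around four-fifths of the gap. That proportion is thinly supported, so measure it before spending.

In diagnosed cases, compare failed, passing and training spectra by cancer type. Check classes inflated throughout for single-base repeats. Strip out each candidate's failed calls separately and calculate accuracy regained over accuracy lost. Validate on fresh cases against a size-matched removal of other failures. If one dominates, resequencing could simply reproduce it. Base your budget and reports on fully filtered performance.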